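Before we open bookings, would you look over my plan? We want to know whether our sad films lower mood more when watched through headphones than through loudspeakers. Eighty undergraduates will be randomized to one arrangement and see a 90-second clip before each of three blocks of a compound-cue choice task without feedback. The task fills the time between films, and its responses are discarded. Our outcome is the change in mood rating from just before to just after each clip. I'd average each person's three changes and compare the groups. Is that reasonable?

Yes, average the three changes. Pooling causes trouble in sessions like yours when the outcome is the films' effect on choices. In adults choosing repeatedly without feedback, that effect shrinks from block to block, so the session average understates the initial effect.

You are discarding the choices and measuring reported mood, which the clips keep shifting with no detectable weakening over three blocks. Whatever makes the choice effect fade, it does not enter your outcome, and you aren't using the ratings to claim anything about behavior. All three clips contribute useful measurements, and averaging them reduces the noise in each person's score.

For each clip, subtract the rating before it from the rating after it. Take the mean of those three differences, giving one value per undergraduate. Compare the headphone and loudspeaker groups with a two-sample t test, and report the mean difference in rating points with its 95% confidence interval.

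Keep the three clips and the filler task as they are, and go ahead and open bookings.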